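At the Drosophila larval neuromuscular junction, a mutant can lose all presynaptic homeostatic potentiation (PHP) in the usual 0.3–0.5 mM calcium yet compensate fully at a roughly physiological 1.5 mM. A low-calcium assay alone can therefore make a gene look essential when PHP can occur without it. Retest at 1.5 mM before calling a gene required.

In such a mutant, PHP is still induced, but its expression depends on the calcium present during recording. Why expression becomes calcium-sensitive is unknown.

Muscle-only knockdowns can also fail at 0.3 mM calcium and recover at 1.5 mM, even with normal baseline transmission. For these, the comparison is not like-for-like, because an accompanying change from voltage recording to voltage clamp could contribute. Calcium is the likely reason, since the mutant recovers with the method held constant.

Anyone with a low-calcium block should record test and control genotypes at the concentration that gave the block and at 1.5 mM calcium, with and without philanthotoxin (15 μM for 10 minutes). Keep magnesium and the recording method constant; HL3 saline with 10 mM magnesium and two-electrode voltage clamp is workable, and clamping avoids nonlinear summation.

Calculate quantal content as mean evoked amplitude divided by mean miniature amplitude, and compare treated with untreated muscles within each genotype and concentration. If miniatures halve, full compensation doubles quantal content. Recheck baseline release, which can be normal at low calcium but reduced at high calcium. To locate the recovery, add 0.7 and 1.0 mM, since PHP can return abruptly between 0.5 and 0.7 mM.

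To separate induction from expression, incubate with philanthotoxin at 0.3 mM calcium, switch to 1.5 mM and record immediately. Full compensation points to an expression defect. You can also record at both concentrations in a GluRIIA mutant background, where induction occurs in the living animal before you set the recording calcium.

Recovery holds for one endosomal pathway in third-instar larvae at 10 mM magnesium: loss of Pi3K68D, muscle expression of its kinase-dead form, and muscle knockdown of Rab11 or Vps34. The abrupt transition and preserved induction apply to the whole-animal mutant, so check before relying on them in other genotypes. Recovery is unusual among PHP mutants. Others fail at both concentrations, and for them the usual assay gives the right answer, but low-calcium data cannot tell you which kind you have.

By default, use low calcium to find candidates and retest every hit at 1.5 mM. Report recovery as a calcium-sensitive defect, reserve "required" for genes whose loss blocks PHP at both concentrations while controls compensate, and state the calcium range in your conclusion.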